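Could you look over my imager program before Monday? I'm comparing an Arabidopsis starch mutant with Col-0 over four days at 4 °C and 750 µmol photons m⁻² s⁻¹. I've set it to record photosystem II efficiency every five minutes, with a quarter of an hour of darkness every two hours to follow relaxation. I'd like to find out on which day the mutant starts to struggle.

Change to one measurement every 60 minutes. Saturating pulses add little light, yet more frequent readings can substantially inhibit chilled plants, so your program could cause the decline you want to date. Cut each dark period to two minutes, since longer ones may also cause stress.

The evidence for this limit is thin, so give spare plants of both genotypes identical cold and light with only predawn readings. Compare Fv/Fm daily and operating efficiency once on day four. If the hourly plants lag, space the measurements further apart.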